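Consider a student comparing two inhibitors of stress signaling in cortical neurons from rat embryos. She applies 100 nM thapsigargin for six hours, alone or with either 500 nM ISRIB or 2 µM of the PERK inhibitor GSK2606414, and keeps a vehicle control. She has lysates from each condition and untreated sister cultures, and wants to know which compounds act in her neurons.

Most people would first blot for ATF4. Yet in these neurons ISRIB can leave that band nearly full while partly restoring translation, whereas PERK inhibition affects both. ISRIB's familiar suppression of ATF4 appears in HEK293 cells and neighboring non-neuronal cells. The student should therefore also measure neuronal protein synthesis by homopropargylglycine labeling, then calculate (stressor − stressor with drug)/(stressor − vehicle) for each output. Partial reversal for translation with little for ATF4 indicates selective activity. Because findings differ among laboratories, she should confirm this separation in independent preparations.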